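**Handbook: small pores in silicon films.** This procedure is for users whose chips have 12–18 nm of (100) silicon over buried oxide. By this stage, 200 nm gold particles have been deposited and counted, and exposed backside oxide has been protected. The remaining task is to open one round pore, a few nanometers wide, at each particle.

1. Follow full HF precautions, because small skin exposures can kill.
2. Freshly mix water, 49% HF and 30% H2O2 at 160:320:1 by volume, giving about 20 mM peroxide. The bulk rule of using excess HF is insufficient: near 150 mM peroxide, gold moves sideways through these films, carving narrow slits up to micrometers long.
3. Etch a spare chip for about 60 seconds, using 10–20 µL to limit the hazard.
4. Inspect wide SEM fields, since this recipe has limited validation. If slits appear, halve the peroxide without diluting the HF to curb lateral etching.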